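On agar containing both the red dye MitoSOX and the sulfide donor GYY4137, nematodes can show barely any fluorescence. Since the dye reports superoxide, the donor appears to have eliminated it. However, the donor can quench the dye, by an unidentified reaction. Any treatment with access to the detection chemistry can misrepresent its own effect in this way.

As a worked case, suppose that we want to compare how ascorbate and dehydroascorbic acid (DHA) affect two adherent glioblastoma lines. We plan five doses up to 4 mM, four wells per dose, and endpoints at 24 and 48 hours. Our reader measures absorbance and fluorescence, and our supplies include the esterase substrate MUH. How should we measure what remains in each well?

With MUH, the detection chemistry belongs to the dosed cells, so treatment could change the signal that each one yields. DHA stands where the donor stood, and esterase activity where the dye did. Separating compound from dye is the proposed remedy for worms, but washing need not reverse a change within cells. If those remaining become more active, an untested possibility, DHA will wrongly appear nontoxic.

In glioblastoma, 4 mM DHA can leave MUH almost unaltered while lowering sulforhodamine B (SRB) protein staining by up to about 50%. Ascorbate's toxicity shows in both, so it is the apparent absence of an effect that needs corroboration.

Prepare one plate per endpoint. Incubate washed cells with 100 µg/mL MUH, without serum or phenol red, for up to an hour at 37 °C, and read. Immediately wash, fix with cold 10% trichloroacetic acid for 30 minutes, and stain with SRB. Count parallel wells, report both assays at every dose, and follow SRB and counts if only MUH fails to fall.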